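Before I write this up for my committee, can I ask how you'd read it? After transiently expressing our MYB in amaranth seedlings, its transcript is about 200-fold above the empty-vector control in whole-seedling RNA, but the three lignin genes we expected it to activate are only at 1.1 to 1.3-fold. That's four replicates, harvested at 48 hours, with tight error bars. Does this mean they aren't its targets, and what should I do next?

No, this doesn't rule them out. My first suspicion is dilution, because transient transformation usually reaches only a small fraction of a seedling's cells. The MYB can rise 200-fold because it starts from very little, whereas the lignin genes already have a background from developing vasculature throughout the plant. If 2% of cells were transformed and a target rose tenfold above the seedling average in them, you'd measure about 1.2-fold. Tight error bars only show that you've measured the average precisely.

I'd repeat it with a fluorescent marker, ideally on the same T-DNA, and collect only the bright patches, probably in the cotyledons. Compare them with equivalent marker-only patches, since Agrobacterium and wounding can themselves induce lignin genes. Keep four replicate pools and sample at 48 and 72 hours. Before that, run no-RT controls on your existing RNA if you haven't, because construct DNA can inflate the 200-fold figure.

If the enriched tissue stays flat, check that the protein accumulates in the nucleus using a tagged version. Then consider whether you've assayed the right paralogues, as lignin enzymes come in families, or whether the MYB needs a partner that these cells lack.

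The best complementary test is a dual-luciferase assay in Nicotiana benthamiana leaves or amaranth protoplasts, with 1.5 to 2 kb of each promoter driving firefly luciferase. This avoids dilution because the reporter is only in transformed cells. Include empty effector and a known lignin activator such as AtMYB58 or AtMYB63. If a promoter responds, mutating its AC elements and testing binding by EMSA or ChIP would support direct regulation.

For the committee, I'd write: "MYB transcript increased about 200-fold, while the three candidate targets changed little (1.1 to 1.3-fold) in whole seedlings at 48 hours. Because untransformed tissue could mask local activation, we will test marker-enriched tissue and promoter reporters next." A picture showing how much of a seedling gets transformed would help them judge that.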